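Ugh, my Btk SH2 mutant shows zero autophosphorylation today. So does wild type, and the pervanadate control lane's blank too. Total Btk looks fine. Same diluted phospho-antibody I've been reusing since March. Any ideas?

Your reused phospho-antibody has most likely died. A blank pervanadate lane with good total Btk points to phospho detection, so this blot says nothing about your mutant yet.

Reprobe with a fresh dilution from stock, typically 1:1,000 in 5% BSA in TBST overnight at 4 °C, with fresh secondary. If the membrane has already seen total Btk antibody, rerun leftover lysate, because residual signal would sit at exactly the same size. Include an old lysate that worked, if you have one, and probe a spare pervanadate lane with a general phosphotyrosine antibody such as 4G10.

If that lane gives a strong smear but phospho-Btk stays blank, the lysates are fine. Check that the secondary matches the primary's species, then replace the antibody stock. Meanwhile, you can immunoprecipitate Btk and blot for phosphotyrosine, though that reports other sites as well as Y223 autophosphorylation.

If there's no smear either, suspect dephosphorylation during lysis. Repeat on ice with fresh inhibitors, including 1 mM activated orthovanadate, or lyse straight into hot SDS sample buffer. Make the pervanadate just before use.

Once it's working, date the diluted antibody and retire it after a couple of weeks or about three uses.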